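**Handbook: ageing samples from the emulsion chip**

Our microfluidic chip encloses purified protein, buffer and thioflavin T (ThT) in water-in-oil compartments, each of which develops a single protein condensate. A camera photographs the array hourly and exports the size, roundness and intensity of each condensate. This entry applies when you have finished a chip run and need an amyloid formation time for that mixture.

Time the mixture by its bulk ThT curve, and verify fibrils by electron microscopy. Condensates glow from the outset and may look no different once amyloid has formed.

1. Load matching mixture, with 10–20 µM ThT, into sealed wells at the chip temperature. Read immediately to capture the baseline, then every 15 minutes at 440 nm excitation and 485 nm emission.
2. Subtract protein-free wells, because the other ingredients contribute background.
3. Let clear rises level off, because the calculation needs a plateau. Report when (F − Finitial)/(Fplateau − Finitial) equals 0.5 in independent preparations. Label this as the plate half-time, since confinement can alter kinetics.
4. Prepare negative-stain grids before and after ageing, because dye alone cannot identify fibrils. Accept a sustained rise plus new, unbranched fibrils as conversion.
5. Seed parallel wells, since fibril growth should then start sooner.
6. Never make condensate brightening a requirement, as this can reject converted samples. Few proteins have been checked for this behaviour, so validate camera traces against bulk kinetics before using them.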